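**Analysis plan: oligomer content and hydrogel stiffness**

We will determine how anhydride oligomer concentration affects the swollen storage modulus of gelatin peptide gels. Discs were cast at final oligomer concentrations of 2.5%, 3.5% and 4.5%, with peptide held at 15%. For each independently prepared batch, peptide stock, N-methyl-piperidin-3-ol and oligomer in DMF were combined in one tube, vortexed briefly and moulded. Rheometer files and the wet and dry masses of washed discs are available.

Mixing order can confound stiffness when concentrated K₂HPO₄ is the base. That salt precipitates the peptide on contact, so the two must be mixed until clear before oligomer starts the reaction. These batches used N-methyl-piperidin-3-ol, which does not cause that precipitation. Combining the three stocks with a brief vortex was therefore appropriate, and we will analyse the discs as cast.

1. We will extract storage modulus at a common frequency and temperature, within the linear viscoelastic range.
2. We will average discs within each batch, because the batch is the independent unit.
3. We will plot batch means against oligomer concentration and compare groups by one-way analysis of variance, taking logarithms if spread increases with the mean. Differences will be reported with 95% confidence intervals.
4. We will calculate percentage water content as 100 × (wet mass − dry mass) / wet mass and analyse it likewise.

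Discs will be excluded only for documented damage or measurement faults. Differences in modulus will be interpreted as effects of oligomer content, with no recasting needed.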